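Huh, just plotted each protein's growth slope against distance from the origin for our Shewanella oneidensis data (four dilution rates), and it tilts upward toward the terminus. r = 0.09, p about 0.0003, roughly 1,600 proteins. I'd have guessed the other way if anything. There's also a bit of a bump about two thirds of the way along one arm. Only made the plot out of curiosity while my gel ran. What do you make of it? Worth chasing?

I wouldn't trust the direction yet. Slopes from one four-rate experiment carry its particular errors and nutrient limitation, which can flip individual signs and even a genome-wide trend. It's worth an hour at the computer, but no experiments yet. An r of 0.09 explains under 1% of the variance, and the p-value is too optimistic because genes in an operon aren't independent.

Your instinct was sensible, since faster growth raises origin-proximal gene dosage, which should tilt the slopes the other way. At slow chemostat rates, though, that effect is modest and easily outweighed by regulation.

I'd check these in order:

1. See what's in the bump. A large operon or cluster of co-regulated genes is likeliest, with a prophage or other island next. Two thirds of the way out, it could produce the whole tilt, so remove it and refit, then fit each arm separately. A true distance effect should show on both.
2. Get a fairer p-value. Use one slope per operon, or rotate the slopes around the chromosome by random offsets and see how often the correlation is as strong as yours. Rotation preserves the local clustering.
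3. Colour the points by function and abundance. Ribosomal, respiratory and motility genes are unevenly distributed, and faint proteins have noisy slopes. See whether the tilt survives adjusting for these.
4. Confirm the axes. Distance should be the shorter way round from the actual origin, megaplasmid genes should be excluded, and a positive slope should mean more protein at faster growth.

If the tilt disappears, drop it, though the bump may be the more interesting find if its genes share a function. If it survives on both arms, look for independent wild-type, steady-state Shewanella datasets spanning at least twofold in growth rate. Fit slopes separately in each, compare their tilts, and average each protein's slopes weighted by 1/SE² (SE is the standard error). Repeat on random subsets of conditions: if the trend is still strengthening at full size, noise is probably weakening it. It could go either way in Shewanella. Only if the tilt holds would I sequence DNA from your slowest and fastest cultures, where the origin-to-terminus coverage ratio measures dosage directly, so hang on to any spare pellets.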